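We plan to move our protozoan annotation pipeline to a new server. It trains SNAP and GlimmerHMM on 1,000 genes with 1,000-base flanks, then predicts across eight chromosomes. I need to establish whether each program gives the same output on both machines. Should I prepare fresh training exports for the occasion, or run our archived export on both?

Feeding two programs one export resembles a familiar trap, in which a shared recipe shortchanges the candidate it suits less. Glial progenitors, for instance, look poor at becoming dopamine neurons in a medium also used for fibroblasts, but improve greatly in their own. For accuracy, flank length likewise needs tuning per finder and can rival gene number: yours may cost SNAP ten exon points against 250 bases, while sparing GlimmerHMM.

That misleads only when you judge accuracy or rank the programs. You are comparing each with itself, so any handicap appears on both machines. Use the archived export, keep versions and options identical, and compare the predicted coordinates directly.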